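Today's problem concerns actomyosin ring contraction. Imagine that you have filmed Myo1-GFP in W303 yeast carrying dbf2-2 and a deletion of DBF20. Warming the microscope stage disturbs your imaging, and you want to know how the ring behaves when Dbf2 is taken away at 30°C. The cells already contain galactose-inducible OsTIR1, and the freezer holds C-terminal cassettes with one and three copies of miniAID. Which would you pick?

Many of you chose the smaller one. Unfortunately, both kill this strain, with no auxin and no galactose anywhere. The cell depends on one damaged kinase, and the tag alone is more than it can bear.

So think one step down the pathway. Dbf2 promotes the escape of Cdc14 from the nucleolus, and the dominant CDC14-TAB6-1 allele makes that escape easier. Put it in first and sequence it. Now attach three repeats, select with G418 on YPD at 25°C, and confirm that the allele is still dbf2-2.

Have we rescued too much? Spot the cells at 30°C alongside their untagged parent. They should grow on YPD and on 2% raffinose with 1% galactose, yet stop when that galactose medium contains 0.1–0.25 mM auxin. Then let a western time course tell you when to film.

Remember that your control movies need the bypass too, under matched conditions. And do not expect a tidy arrest, because depleted cells can still split their septin rings and bud again.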